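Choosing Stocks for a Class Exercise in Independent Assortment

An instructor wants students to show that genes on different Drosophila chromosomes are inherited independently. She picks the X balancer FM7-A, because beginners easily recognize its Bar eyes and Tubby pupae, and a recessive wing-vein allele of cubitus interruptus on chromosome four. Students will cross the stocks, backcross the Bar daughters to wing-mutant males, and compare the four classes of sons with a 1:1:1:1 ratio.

Use another X balancer, such as FM7c, for this exercise. FM7-A is an X;4 translocation. One piece carries Bar and Tubby, while its essential X tip and rDNA are attached to an unmarked fourth chromosome. A Bar son survives only if he also inherits that fourth, whose normal cubitus interruptus allele hides the wing trait. Bar sons with mutant wings will therefore be essentially absent, however carefully the class counts. Their sisters can show both traits because the paternal X supplies a tip. With FM7-A, never assume Mendelian ratios for X or fourth-chromosome markers.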